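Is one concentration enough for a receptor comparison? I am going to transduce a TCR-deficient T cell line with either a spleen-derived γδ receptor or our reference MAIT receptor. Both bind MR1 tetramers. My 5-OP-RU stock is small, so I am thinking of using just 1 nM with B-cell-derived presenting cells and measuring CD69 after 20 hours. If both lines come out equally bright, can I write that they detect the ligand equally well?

No. In this kind of transduced line, MR1-reactive receptors can be equally bright at 20 hours with 1 nM ligand even though one is about ten times more sensitive early on. Harvest at about 4 hours, when that difference is visible. Dilute your ligand from 1 nM down to 0.0001 nM, which uses little extra stock. Alongside, give both lines 4 hours on plate-bound anti-CD3, where similar responses rule out a general signalling defect. Then base your sentence on how much ligand each receptor needs to reach the same CD69 mean fluorescence.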